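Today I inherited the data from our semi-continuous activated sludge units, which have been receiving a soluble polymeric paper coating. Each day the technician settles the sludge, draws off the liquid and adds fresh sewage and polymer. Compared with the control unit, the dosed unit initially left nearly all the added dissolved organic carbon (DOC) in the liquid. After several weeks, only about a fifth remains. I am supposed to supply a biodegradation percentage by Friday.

My first thought is acclimation, but these units only tell me what stays dissolved. If the sludge gradually cleaves the coating and binds the pieces, I could get this same curve. Good early recovery cannot exclude that, any more than the three-hour check can in a batch test. Friday's report will therefore say about 80% DOC removal, with sorption unresolved and biodegradation possibly much lower.

For the real figure I need oxygen and DOC from the same sealed bottles. I'll use fresh sludge, aerated overnight and washed, at 100–500 mg/L and 2.5–4 mg solids per mg coating carbon. I need replicates, blanks, reference and toxicity controls, pressure sensors, sodium hydroxide traps and ample headspace oxygen. After 28 dark days at a constant 22–25 °C, I'll express blank-corrected uptake as a percentage of theoretical oxygen demand.

A gap of 10–20 points could just be biomass. A far larger one, with oxygen under 60%, would send me to the monomers and sludge residues. Sorption would remain an inference until I found them there, and I must flag the bottle test as unstandardized.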